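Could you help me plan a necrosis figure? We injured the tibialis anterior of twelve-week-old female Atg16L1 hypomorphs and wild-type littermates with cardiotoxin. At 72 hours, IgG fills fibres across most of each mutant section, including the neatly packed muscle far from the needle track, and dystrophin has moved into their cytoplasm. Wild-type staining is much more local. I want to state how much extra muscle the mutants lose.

Score IgG-positive fibres as leaky if they retain normal size and shape, have peripheral nuclei and lack surrounding infiltrate. Count as necrotic those surrounded or invaded by cells, and report each class as a percentage of all fibres. Autophagy-attenuated fibres can admit IgG and internalise dystrophin yet apparently recover, so pooling the classes could greatly exaggerate loss.

Evidence for recovery is limited, so examine that distant region around day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin favour survival. Small, centrally nucleated fibres containing embryonic myosin indicate replacement.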